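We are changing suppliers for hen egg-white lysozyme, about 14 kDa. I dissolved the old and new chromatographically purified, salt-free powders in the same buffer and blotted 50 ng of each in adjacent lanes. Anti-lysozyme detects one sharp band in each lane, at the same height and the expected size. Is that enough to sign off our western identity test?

Yes, you can sign it off. Position can mislead when a small protein in whole-cell lysate is compared with a pure standard, because lysate may slow it. In that case, you would mix the standard into target-free lysate to get a fair reference. Your lanes both hold purified protein in one buffer, so ordinary alignment is the correct criterion. Save the unsaturated image with its ladder, note the lot numbers and loads, and record that the new material matches the old in mobility and antibody recognition.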